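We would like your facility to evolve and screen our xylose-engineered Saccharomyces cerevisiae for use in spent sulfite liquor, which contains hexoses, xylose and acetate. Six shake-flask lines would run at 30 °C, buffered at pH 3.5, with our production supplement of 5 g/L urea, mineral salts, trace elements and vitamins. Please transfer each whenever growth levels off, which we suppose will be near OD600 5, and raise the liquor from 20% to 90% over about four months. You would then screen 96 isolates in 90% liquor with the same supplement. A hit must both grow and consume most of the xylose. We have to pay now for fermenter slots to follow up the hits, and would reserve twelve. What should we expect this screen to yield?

The hopeful expectation is that four months of adaptation will give you plenty of hits. That depends on whether the transfers reward both of the traits you will score.

Growth in liquor will certainly be under selection. With a pKa of 4.76, acetic acid at pH 3.5 is 1/(1 + 10^(3.5 − 4.76)), or about 95%, undissociated. That form enters cells and costs ATP to counter, and buffering prevents the pH from drifting upward to relieve it. Xylose usually supplies ATP more slowly than glucose in engineered yeast, so growth on xylose is especially vulnerable.

Would waiting for the plateau select for xylose use anyway? Assuming 0.4 g/L dry mass per OD unit, OD 5 is 5 × 0.4 = 2 g/L of cells. At a fermentative yield of 0.1 g/g, that needs 2/0.1 = 20 g/L of sugar, which the hexoses in strong liquor could supply alone. Nitrogen limitation is an unlikely explanation, since your urea provides 5 × 28/60 = 2.3 g/L of nitrogen, and minerals and vitamins are supplied. The plateau could therefore mark hexose exhaustion, with transfers happening while most of the xylose remains.

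A mutant that kept growing on xylose would gain an advantage, but prompt transfer gives it little time to do so. Nor does the engineered pathway guarantee consumption under acid stress, and it could decline if it is costly and little used. Some xylose may be consumed without growth, but that is only weakly rewarded.

Screening 96 isolates does not overcome this, because they come from just six populations under the same selection and will include many close relatives.

I would expect better growth in strong liquor, but few isolates that also consume most of the xylose, quite possibly none. I am moderately confident that you will have fewer than twelve distinct hits, although I lack your sugar and acetate concentrations. I would not pay for twelve slots, and would reserve about two. Have us measure residual xylose at the early transfers and as the liquor rises, so that if it is being left behind we can introduce passages with xylose as the only sugar, at the same pH and acetate level.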